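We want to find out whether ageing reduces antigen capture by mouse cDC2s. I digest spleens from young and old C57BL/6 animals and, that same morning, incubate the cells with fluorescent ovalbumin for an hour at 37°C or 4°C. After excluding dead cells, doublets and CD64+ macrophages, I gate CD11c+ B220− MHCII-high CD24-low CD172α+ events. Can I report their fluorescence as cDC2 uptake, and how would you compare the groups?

Yes, you can. That gate needs further splitting in FLT3L marrow cultures, where antigen-hungry CD115+ CX3CR1+ precursors inflate the apparent uptake of cDC2s. Your cells come straight from spleen, and no counterpart of that culture population is established in vivo. Borrowing the exclusion untested could discard real splenic cDC2s.

Keep your gating and subtract each animal's 4°C median fluorescence from its 37°C value. Process young and old spleens side by side with the same antigen batch and cytometer settings, then compare ages using one corrected value per mouse.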